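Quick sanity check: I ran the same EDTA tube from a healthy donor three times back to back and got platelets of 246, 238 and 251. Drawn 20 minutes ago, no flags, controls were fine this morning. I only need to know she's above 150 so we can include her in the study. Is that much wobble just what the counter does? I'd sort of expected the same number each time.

Yes, that's normal counter wobble, and she is comfortably above 150. Your three results average 245 with a coefficient of variation of about 2.7%, which is ordinary repeatability for a platelet count in this range.

The analyzer counts the platelets in a tiny portion of the tube, and each portion contains a slightly different number by chance, so identical results would be a coincidence. Even your lowest reading clears the cutoff by 88, while the whole spread is only 13.

Record the first result, 246, unless your protocol calls for a mean, and go ahead and include her. For future donors, one run is enough when the sample is fresh, unflagged and well clear of the cutoff.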